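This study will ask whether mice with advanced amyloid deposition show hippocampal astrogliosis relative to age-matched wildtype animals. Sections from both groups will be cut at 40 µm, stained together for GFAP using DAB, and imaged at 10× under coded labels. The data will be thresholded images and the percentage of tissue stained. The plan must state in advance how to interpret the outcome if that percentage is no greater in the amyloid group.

A flat or reduced total will not by itself count as absence of gliosis, because it can accompany increased coverage by large GFAP clusters in plaque-rich mice. As laboratories report differing results, the direction of each measure will be checked in this cohort.

The hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare will be outlined in 7–8 sections per animal. A common threshold on 8-bit images will define total coverage. Clustered coverage will be the percentage of each region still positive after objects below 1400 µm² are excluded from that mask. Both will be reported by region, with the animal as the unit of analysis.

Sensitivity will be assessed at three nearby thresholds and at 700, 1400 and 2800 µm². Any reversal will suspend interpretation pending review of overlays and staining. Clusters will be described as plaque-associated only after amyloid co-staining.

If neither measure differs, plaque burden and sample size will be confirmed before a negative conclusion is drawn. A consistent increase in clustered coverage will be read as evidence of focal astrogliosis, even with a lower total.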